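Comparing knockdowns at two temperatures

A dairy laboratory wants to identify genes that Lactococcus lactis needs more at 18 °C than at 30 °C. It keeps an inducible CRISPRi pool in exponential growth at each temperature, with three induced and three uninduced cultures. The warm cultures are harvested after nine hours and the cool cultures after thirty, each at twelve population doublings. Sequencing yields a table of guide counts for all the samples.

Before comparing two screens, establish how many generations each has run. When these differ, log2 fold changes may fail to scale in proportion, because knockdown takes time to develop and depletion can level off. Dividing by generations can then produce false condition-specific hits, and it may be necessary to align estimated strain doublings by cyclic LOESS.

Here, both screens ran for twelve doublings. The difference in hours reflects slower growth in the cool cultures, and leaves no difference in generations to correct. The standard interaction analysis is appropriate.

1. Assemble the raw counts, with guides as rows and samples as columns. Remove guides that are poorly represented in the uninduced cultures.
2. Label each sample by temperature and induction, taking 30 °C and uninduced as the reference levels.
3. Run DESeq2 with the design ~ temperature * induction and its usual size-factor normalization. Check that replicates agree.
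4. Test the interaction against a meaningful effect size, for example lfcThreshold=1 with adjusted P below 0.05. This asks whether the induced-to-uninduced ratio differs more than twofold between temperatures. A negative coefficient indicates greater depletion at 18 °C.
5. Favor genes supported by several guides. Set aside guides that fall to the count floor at both temperatures, since their costs cannot be compared.
6. Plot the fold changes at one temperature against those at the other. Most guides should lie near the diagonal, and ribosomal genes should seldom be hits.
7. Build the leading knockdowns individually and measure their growth rates at both temperatures, because pooled scores are relative.

Aligning these screens by LOESS would add an unnecessary assumption that most guides at each depletion level behave alike. If cooling really changes the cost of a broad class of knockdowns, that adjustment could remove part of the answer. The laboratory should report the interactions from its original counts.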